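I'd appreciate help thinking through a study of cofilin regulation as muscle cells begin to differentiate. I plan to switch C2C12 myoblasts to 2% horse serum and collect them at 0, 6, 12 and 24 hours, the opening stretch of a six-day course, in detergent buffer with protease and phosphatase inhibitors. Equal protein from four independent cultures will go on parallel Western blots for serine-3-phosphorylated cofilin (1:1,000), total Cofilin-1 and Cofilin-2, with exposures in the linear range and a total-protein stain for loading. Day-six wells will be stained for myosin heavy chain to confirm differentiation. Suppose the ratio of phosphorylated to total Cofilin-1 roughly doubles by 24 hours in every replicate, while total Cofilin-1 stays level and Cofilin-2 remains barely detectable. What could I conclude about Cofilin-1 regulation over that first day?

The phospho-antibody responds to a phosphorylated N-terminal sequence that the two cofilins closely share, and they run at nearly the same size. So I wonder whether rising Cofilin-2 could double the band while Cofilin-1 phosphorylation stayed unchanged. For that, newly phosphorylated Cofilin-2 would have to equal the entire starting phospho-signal. Different antibodies don't give directly comparable intensities, but Cofilin-1 predominates in myoblasts, and Cofilin-2 stays barely detectable here. I'd worry about this in day-six myotubes, but it is very unlikely to explain the first 24 hours.

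Could the ratio rise through its denominator or through loading? Total Cofilin-1 is level, the exposures are linear and the protein stain checks each blot. Without a real change, I'd expect a flat ratio, and transfer noise wouldn't double it in all four cultures.

I'd conclude that the fraction of Cofilin-1 phosphorylated at serine 3 roughly doubles during the first day in differentiation medium, with no change in abundance. Since that modification inhibits actin binding, this suggests a shift towards less active Cofilin-1. It doesn't give the absolute phosphorylated fraction, distinguish increased kinase from decreased phosphatase activity, or show that the change is required for differentiation.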